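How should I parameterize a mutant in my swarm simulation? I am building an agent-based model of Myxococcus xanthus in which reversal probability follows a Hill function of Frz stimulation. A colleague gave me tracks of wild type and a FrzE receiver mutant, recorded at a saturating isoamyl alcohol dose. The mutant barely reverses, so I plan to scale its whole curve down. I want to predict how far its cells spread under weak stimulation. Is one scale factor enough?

No, because it would give you the wrong sign in the conditions you want to simulate. The FrzE receiver is inhibitory. Under weak stimulation these mutants reverse more often than wild type, and only under strong stimulation do they nearly stop. Your agents would make long runs where real cells keep turning back. Shifting the Hill curve left also fails, since it misses the collapse.

Ask for both strains and a kinase null at doses from zero through the wild-type plateau, closely spaced around half the plateau dose. Calculate each rate as reversals divided by tracked time, counting only events with a FrzS pole switch so that stick-slip motion is excluded. Interpolate those rates with a curve that is allowed to fall. For a time step dt and rate r, use a reversal probability of 1 − exp(−r × dt).

If your model includes internal signal, do not equate rare reversals with low signal. Ask for high-dose tracks of the mutant with the amplifier FrzZ removed. Reversals returning when the pathway is weakened indicate excess signal. The molecular mechanism remains unresolved, so keep the falling part of your curve empirical.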